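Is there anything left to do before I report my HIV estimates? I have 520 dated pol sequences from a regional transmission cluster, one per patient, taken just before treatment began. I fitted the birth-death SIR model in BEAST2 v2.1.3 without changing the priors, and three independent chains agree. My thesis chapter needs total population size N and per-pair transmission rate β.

Yes, get a second estimate, because agreeing chains can share a bias. That configuration tends to put N around five times too high and β around ten times too low. Approximate Bayesian computation (ABC) with a tree-shape kernel usually recovers both better, although BEAST2 wins on removal and sampling rates.

Build a rooted, dated, bifurcating maximum-likelihood tree. For each parameter proposal, simulate ten trees and randomly prune them to 520 tips. Ladderize every tree and rescale it to a mean branch length of one. Score each simulation against yours with the kernel, which counts shared branching patterns while discounting branch-length differences (decay λ = 0.35, length tolerance σ = 2). Divide by the geometric mean of the two self-scores and average to get k. Given flat priors and symmetric proposals, accept with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t) at step t. Run about 10,000 steps.

Be suspicious if βN agrees but BEAST2's N is much larger. Other groups report mixed outcomes, so measure each pipeline's error on simulated alignments like your cluster's.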